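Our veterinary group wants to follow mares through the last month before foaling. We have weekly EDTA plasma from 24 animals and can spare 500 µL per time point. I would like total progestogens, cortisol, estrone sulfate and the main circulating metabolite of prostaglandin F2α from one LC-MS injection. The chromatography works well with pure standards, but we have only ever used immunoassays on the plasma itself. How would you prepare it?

Most people would begin by crashing the protein with methanol, perhaps after adding phosphoric acid to loosen bound hormones. Unfortunately, hormones can settle out with the protein, and that acid can cost you further recovery. I would give the plasma a short proteinase K treatment first, since cutting up the carriers probably lets their cargo stay in solution.

1. Give each 500 µL sample 5 minutes of mixing with internal standards at 4 °C.
2. Pipette in 10 µL of proteinase K (20 mg/mL) and 10 µL of CaCl2 (0.25 M). Leave out acid, and agitate strongly for 15 minutes at 37 °C. This must precede precipitation.
3. Add 250 µL of ZnSO4 (0.1 M) and 500 µL of chilled methanol, and agitate for 10 minutes at 4 °C.
4. Pellet the protein at 3,200 × g for 10 minutes at 4 °C.
5. Transfer 750 µL into 450 µL of water. At about 25% methanol, it needs no evaporation before loading.
6. Pass it through a conditioned 20 mg HLB cartridge. Use 1 mL each of water and 5% acetonitrile as successive washes, and collect in 1 mL of acetonitrile.

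Do not substitute MTBE extraction, which misses conjugates and most of the prostaglandin metabolite, or a strong anion exchanger, which may hold on to estrone sulfate.

Treat the benefit as unproven in horses. Split pooled mare plasma into digested and undigested portions, and spike equal amounts before or after preparation at three levels. Subtract the native signal, divide the raw "before" area by the raw "after" area, divide by 0.59 for the portion transferred and multiply by 100. Normalizing to internal standards would disguise losses.

Also compare unspiked yields from pregnant and nonpregnant mares, check that longer digestion adds nothing, and run an enzyme-only blank and a reference plasma.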